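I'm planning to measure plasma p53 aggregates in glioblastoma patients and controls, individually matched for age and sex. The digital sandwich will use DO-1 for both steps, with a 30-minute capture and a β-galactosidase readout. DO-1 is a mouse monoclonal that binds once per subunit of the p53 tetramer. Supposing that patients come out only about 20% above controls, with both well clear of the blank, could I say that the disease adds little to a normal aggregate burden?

Best answer: Readers may wonder about age-related aggregation skewing the comparison, but your matching deals with that. The harder issue is that you are treating multiple subunits as proof of aggregation in a protein that naturally has multiple subunits. Any assay built that way risks adding the healthy complexes to everyone's score, which pushes the ratio between groups towards one.

Your "normal aggregate burden" would probably be largely native dimers and tetramers. You would be attributing aggregates to healthy people without evidence, while understating the difference in patients.

Change what the detector asks for. With DO-1 still on the beads, biotinylated PAb240 reports a site that folded p53 conceals, and distinguishes patients far more clearly. Try both detectors on a minimum of ten matched pairs, collected identically, and choose by separation and near-blank controls. Choosing by brightness on recombinant aggregates would send you back to DO-1. Since PAb240 can bind unfolded monomers too, check before calling the signal aggregates: use the same pair for pull-down and super-resolution imaging, and look for clusters larger than those from denatured monomer.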